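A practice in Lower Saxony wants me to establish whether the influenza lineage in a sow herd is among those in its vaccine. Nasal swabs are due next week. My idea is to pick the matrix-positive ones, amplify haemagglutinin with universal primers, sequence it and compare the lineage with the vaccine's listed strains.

That could leave me nothing to compare, because at least one universal set fails on most European pig swabs, however strong. The pan-HA-SIV pool, with one pair per swine lineage, salvages about two thirds of failures.

It takes 5 pmol per primer in 25 µL of one-step SuperScript III/Platinum Taq mix. Cycling is 48°C/30 min, 94°C/2 min, 45 rounds of 94°C/30 s, 55°C/30 s and 68°C/40 s, then 68°C/2 min.

Its short product suffices for comparing lineages, so I'll use the pool, favouring swabs below Cq 30.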